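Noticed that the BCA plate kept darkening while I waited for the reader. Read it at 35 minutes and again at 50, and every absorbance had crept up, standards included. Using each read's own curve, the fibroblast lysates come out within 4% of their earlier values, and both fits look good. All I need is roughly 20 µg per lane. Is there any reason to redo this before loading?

No, go ahead and load. The BCA reaction has no true endpoint, so the color keeps developing in standards and samples alike. Reading each against its own curve accounts for that, and 4% is within ordinary pipetting error, amounting to just 0.8 µg in a 20 µg lane.

Use the 35-minute values for every lysate, provided they fall within the standard range, and remember any dilution factor. A Ponceau or other total protein stain after transfer will show any small loading differences.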